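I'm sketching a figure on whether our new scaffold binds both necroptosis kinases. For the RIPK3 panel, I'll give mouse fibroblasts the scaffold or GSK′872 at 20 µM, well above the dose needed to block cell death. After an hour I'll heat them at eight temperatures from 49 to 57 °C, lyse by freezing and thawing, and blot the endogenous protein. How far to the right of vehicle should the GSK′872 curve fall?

A generous dose helps to fill the binding site, but your panel needs something further: the occupied protein must aggregate at a different temperature. Any method with such a second condition reports too few positives, because real activity needn't satisfy it. People who count mild vaccine viruses by looking for injured cells get falsely low numbers from lines that show little injury when infected.

Your kinase could likewise be occupied and look untouched. The figure would then suggest that the scaffold binds only RIPK1, even if it binds both.

In fact, you should draw the GSK′872 curve over the vehicle curve. It gives no detectable shift of endogenous RIPK3 in mouse or human cells, although it binds and inhibits the purified enzyme. Potency wouldn't have told you that, and the explanation isn't known.

Build the panel around recombinant mouse kinase domain, where your control works. Use 6–12 µg in 25 µl with SYPRO Orange, and compare 30 µM GSK′872 with a threefold series of the scaffold starting at 30 µM. Add an ADP-detection assay with 10 nM RIPK3 and 10 µM ATP for four hours, taking 1 µM GSK′872 as complete inhibition.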